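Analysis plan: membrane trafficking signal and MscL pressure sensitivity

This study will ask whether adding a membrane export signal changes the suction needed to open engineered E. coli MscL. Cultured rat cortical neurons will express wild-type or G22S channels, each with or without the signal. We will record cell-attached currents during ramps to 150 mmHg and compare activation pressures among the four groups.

The primary outcome will be each cell's full-response threshold. An analyst blinded to construct will score responses as full (large, low in noise, closing sharply on release) or partial (small currents in bursts). The classes will never be pooled, because G22S lowers the full threshold by about 50 mmHg while barely moving the partial one. Pooling could similarly conceal an effect of the signal, although this pattern remains to be verified for our constructs.

A pilot of about ten identical ramps on a few patches per group will track waveform and threshold by cycle. Late sweeps will be retained, given anecdotal indications that full responses often follow partial ones. If thresholds do not settle, groups will be compared at equal cycle numbers.

Patches lacking full responses will be reported by group, and recording targets will allow for these losses. Excised patches will provide a second estimate, expected near 70 mmHg for G22S.

We will conclude that the signal alters sensitivity only if it shifts full thresholds within the same channel variant.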